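At 100 joules of ultraviolet light per square meter, some environmental bacteria show no rise in mutants, although a twentieth of that dose produces plenty. Heavy exposure probably kills the cells that would have been counted. A feeble response can thus come from too strong a treatment.

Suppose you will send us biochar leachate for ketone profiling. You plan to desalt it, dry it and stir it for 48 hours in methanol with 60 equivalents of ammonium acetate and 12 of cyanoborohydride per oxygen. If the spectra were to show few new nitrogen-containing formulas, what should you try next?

A lone, intense condition cannot distinguish too little from too much, because both sides of a peak give low output. Your reagents correspond to the lamp and your amines to the mutants, so adding more could deepen a false impression that ketones are scarce.

Go down first. River organic matter loses about half its nitrogen-containing signal between 10/2 and 50/10 equivalents. The cause is unknown, and biochar may differ. Repeat your dose beside 10/2, 2/0.4 and reagent-free controls, all in replicate. If you were overdosing, nitrogen-containing signal and extracted nitrogen should both rise at a lower dose. Once you have found their peak, seek further conversion by stirring for up to a week, and check carbon recovery, which is likely to fall.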